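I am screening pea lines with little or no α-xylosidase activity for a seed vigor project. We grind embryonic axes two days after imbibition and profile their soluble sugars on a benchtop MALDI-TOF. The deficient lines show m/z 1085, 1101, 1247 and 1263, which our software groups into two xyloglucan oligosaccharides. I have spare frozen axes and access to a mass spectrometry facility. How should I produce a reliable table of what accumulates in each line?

Your table may need four compounds. The software probably treats 1101 and 1263 as potassium adducts, but sodium adducts of oxidized sugars lie only 0.021 Da away. Separating them takes resolving power above 50,000. Substantial oxidation is known from germinating Arabidopsis seeds lacking this enzyme, though its cause is unknown, and you will have to establish whether peas behave likewise.

1. Extract the spare axes without any glycanase, bringing the mixture to 70% ethanol. Centrifuge, dry the supernatant, and take it up in water. Treat an unmodified standard identically to reveal any oxidation caused by the workup.

2. Ask the facility for size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid, coupled to high-resolution negative-mode electrospray. This is the decisive step, because a difference due to metals disappears in deprotonated ions, while an oxygen still adds 15.995 Da.

3. Request traces at 1061.341 and 1077.336 for Hex₄Pent₃, and at 1223.394 and 1239.389 for Hex₅Pent₃. Pair any other expected sugars in the same way. A search limited to unmodified masses could miss most of the signal.

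4. Fragment the heavier ions. Oxygen on the reducing-end residue turns the normal 120 Da cross-ring loss into 136 Da, taking 1077 to 941 and 1239 to 1103. For the heptasaccharide, ions at 131, 149 and 293 support xylosyl side chains, and 647 and 353 reflect backbone cleavage. Mark assignments as tentative if the fragments are poor.

5. Give each form its own column, expressed relative to a reference peak. Sucrose will do if it is steady across lines. Oxidized sugars may respond more strongly, so molar percentages require standards.

While you wait, respot with excess sodium. A potassium adduct at 1101 should shrink relative to 1085, although a partial drop leaves a mixture possible. Until the LC results arrive, list 1101 and 1263 as oxidized sodium adducts, unmodified potassium adducts, or both.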